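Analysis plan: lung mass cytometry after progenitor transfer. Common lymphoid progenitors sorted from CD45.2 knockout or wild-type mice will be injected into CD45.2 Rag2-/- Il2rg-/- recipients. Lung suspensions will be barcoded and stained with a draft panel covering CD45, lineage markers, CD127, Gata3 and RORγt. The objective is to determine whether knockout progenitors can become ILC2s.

We will add ST2 and CD25 to the panel and barcode untransplanted, identically conditioned hosts into every batch. This strain can retain Lineage- CD127+ lung cells, some Gata3-high, so a Gata3-high cluster cannot establish donor origin. Because those host cells lack ST2 and CD25, only Lineage- CD127+ Gata3-high RORγt- events expressing both will count as ILC2s. That gate must be essentially empty without transfer and populated after wild-type transfer. Knockout counts must clearly exceed background, which we will measure in our colony because not all laboratories detect it.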